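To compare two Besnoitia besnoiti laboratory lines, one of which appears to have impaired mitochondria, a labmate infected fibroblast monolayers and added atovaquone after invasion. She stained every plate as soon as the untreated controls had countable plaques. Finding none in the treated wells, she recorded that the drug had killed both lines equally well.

Those wells could contain survivors growing too slowly to form plaques. She should repeat the assay with a longer incubation, leaving the drug on and checking spare plates for clusters of healthy vacuoles. Separate solvent controls should be fixed while countable. Treated plates for both lines should be fixed together once the clusters become plaques. Percent survival is 100 × treated plaques / control plaques, reported with both times. Day 12 is only a starting guess, borrowed from one Toxoplasma lineage, so her spare plates must set the endpoint.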